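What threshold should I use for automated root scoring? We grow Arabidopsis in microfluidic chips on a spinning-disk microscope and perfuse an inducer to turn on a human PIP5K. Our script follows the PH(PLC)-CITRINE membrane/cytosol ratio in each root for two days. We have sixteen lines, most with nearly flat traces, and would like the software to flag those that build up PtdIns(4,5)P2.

No threshold will make that selection safe. The sensor itself can stay cytosolic in roots during massive PtdIns(4,5)P2 accumulation, so even perfect imaging can give a strong line a flat trace. Send replicated induced and mock seedlings from all sixteen lines, plus the parent, for ³²P lipid analysis or phosphoinositide mass spectrometry. Select for parent-like mock values and reproducible gains in PtdInsP2 and PtdInsP2/PtdInsP that exceed the parent's. Your chips are better used to follow PH(FAPP1), a PtdIns4P sensor, as it leaves the plasma membrane. That backs up kinase activity without quantifying the product.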